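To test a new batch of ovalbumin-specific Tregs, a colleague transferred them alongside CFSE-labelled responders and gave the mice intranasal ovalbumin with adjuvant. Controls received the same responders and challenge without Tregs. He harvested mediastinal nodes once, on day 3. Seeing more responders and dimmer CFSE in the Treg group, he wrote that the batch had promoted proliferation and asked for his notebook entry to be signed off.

This entry needs more evidence. Specific Tregs may keep divided responders in the node while control cells leave, producing this picture despite suppression. That mechanism is only inferred, so check where the cells are.

Repeat with harvests on days 3, 4 and 5, using at least three to five mice per group daily. Compare absolute responder counts and CFSE in mediastinal node, spleen, lung and a non-draining node. A nodal excess with deficits in spleen and lung suggests retention. Lower counts and less dilution across sites, without increased apoptosis, support suppression.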